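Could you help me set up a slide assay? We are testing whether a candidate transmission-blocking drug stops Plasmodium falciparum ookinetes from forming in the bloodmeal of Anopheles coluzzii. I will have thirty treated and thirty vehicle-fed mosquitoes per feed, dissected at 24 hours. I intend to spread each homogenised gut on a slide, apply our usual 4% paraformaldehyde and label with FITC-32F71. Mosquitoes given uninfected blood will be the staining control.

Change the fixative to acetone. Paraformaldehyde appears to prevent 32F71 from recognising ookinetes, perhaps by altering the shape of its Pfs25 epitope. You could get empty treated slides whatever the drug does, and your uninfected mosquitoes would give no warning.

Begin with a pilot, since the evidence is thin. Divide a known infected homogenate into unfixed, acetone-fixed and paraformaldehyde-fixed portions, and stain them alongside uninfected material. Proceed once the acetone slides show clear ookinetes.

For the assay, homogenise each gut in the same volume and spot an equal fraction onto a coated slide. Air-dry it, fix it in ice-cold acetone for two minutes, then apply titrated antibody and wash. Count round forms and mature ookinetes separately, with the slides coded. Multiply by total volume divided by spotted volume to obtain numbers per gut.

Include known positive material in every run, and keep mosquitoes from both arms for oocyst counts on day 10. Homogenising destroys position, so any question about invasion will need serial sections or another validated stain.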